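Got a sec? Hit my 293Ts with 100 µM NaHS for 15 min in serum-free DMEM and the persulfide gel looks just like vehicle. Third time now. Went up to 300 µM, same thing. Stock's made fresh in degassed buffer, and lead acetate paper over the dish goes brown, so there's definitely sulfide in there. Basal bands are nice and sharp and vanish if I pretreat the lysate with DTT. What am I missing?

Possibly nothing. A brief NaHS pulse can leave persulfidation essentially unchanged in 293 cells. Results with sulfide salts vary between labs and cell types for unclear reasons, so check yours against a polysulfide control.

H₂S can't persulfidate a reduced thiol directly. It needs an oxidized cysteine, such as a sulfenic acid or disulfide, or must first be oxidized itself. Many NaHS effects come from contaminating polysulfides, which your fresh, degassed stock minimizes.

Try 50 to 200 µM Na₂S₂ or Na₂S₄ for 15 to 30 minutes, dissolved just before use. Treat in warm HBSS, since cystine in DMEM reacts with these donors. Alongside, run vehicle, NaHS, and lysate treated directly with polysulfide and desalted before labeling.

If polysulfide works in cells, your assay is fine and the flat NaHS result is probably real. To study H₂S itself, pilot one to four hours of NaHS, or four hours of the slow donor GYY4137 at 1 mM. Or try 100 µM H₂O₂ for five minutes, rinse and add NaHS, with a peroxide-only control.

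If only the lysate responds, suspect a transient signal. Cells reduce persulfides quickly, and that brown paper also shows sulfide leaving the medium. Use a capped flask with little headspace, sample at 2, 5 and 15 minutes, and lyse straight into buffer containing your blocking reagent.

If even the lysate doesn't respond, check for saturated exposure and incomplete blocking. DTT also removes disulfides and sulfenic acids, so losing the bands doesn't prove they're persulfides.

A whole-lane readout can hide changes in individual proteins, too, so blot a pulldown for GAPDH or your target before calling it negative.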